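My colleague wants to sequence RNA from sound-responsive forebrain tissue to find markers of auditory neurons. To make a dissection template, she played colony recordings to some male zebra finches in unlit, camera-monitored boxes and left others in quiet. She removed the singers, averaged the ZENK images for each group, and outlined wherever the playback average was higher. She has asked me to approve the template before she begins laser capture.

Images like these collect the effects of both listening and moving. Hearing song often makes finches hop, lights or no lights, and hopping turns on ZENK around the anterior song nuclei and lateral to HVC and RA. Her outlines may enclose that tissue, so her auditory markers could come from movement areas.

I would withhold approval until the template is rebuilt from still birds. Someone unaware of treatment and staining should count hops, steps and wing movements for each session and the previous hour, then apply a limit based on resting controls to everyone. She should outline where awake, silent, still listeners exceed equivalent controls, map the movers separately, and state how many were set aside.

She may lose half her listeners or more, although that estimate is loose and her videos will give the real fraction. If a fraction p passes, each replacement costs about 1/p birds.

Simply erasing known movement areas would sacrifice real targets, since parts of the posterior lateral nidopallium and neighboring ventral mesopallium also respond to sound.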